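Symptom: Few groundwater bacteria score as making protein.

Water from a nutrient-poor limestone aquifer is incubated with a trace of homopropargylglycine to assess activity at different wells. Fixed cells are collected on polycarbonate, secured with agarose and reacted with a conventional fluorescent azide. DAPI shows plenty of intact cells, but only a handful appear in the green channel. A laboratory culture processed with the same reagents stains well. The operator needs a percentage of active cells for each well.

Most people first double the dye or copper, but this is unlikely to help. Conventional azide reacts too inefficiently for weakly labelled cells and may miss half of them, even while a bright culture stains well. Prior embedding also makes the background about twice as high.

Start again with agarose-free filter pieces. React each for 30 minutes at room temperature, protected from light, in 300 µl of freshly made copper click mix containing 5–10 µM Alexa Fluor 488 picolyl azide. Give three washes of about 20 ml of ultrapure water and dry for 10 minutes at 37 °C. Postpone any embedding until this is done.

To bring background down to about a third, dry the pieces cell-side down on slides coated with 3% gelatine and lift off the membranes. Verify recovery against starting counts. Use one long exposure, require a matching DAPI signal, and set the cutoff so that under 2% of cells killed before labelling pass.

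The supporting evidence is limited and marine, so compare old and new preparations from one well first.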